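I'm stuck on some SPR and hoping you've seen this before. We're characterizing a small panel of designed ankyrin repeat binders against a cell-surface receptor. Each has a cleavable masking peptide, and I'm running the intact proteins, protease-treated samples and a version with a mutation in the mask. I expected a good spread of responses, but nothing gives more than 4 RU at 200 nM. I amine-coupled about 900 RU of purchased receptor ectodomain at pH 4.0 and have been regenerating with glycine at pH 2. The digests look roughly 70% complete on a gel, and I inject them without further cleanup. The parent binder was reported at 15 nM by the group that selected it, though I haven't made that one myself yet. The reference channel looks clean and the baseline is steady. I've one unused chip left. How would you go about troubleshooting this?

I suspect the receptor was inactivated by acidic coupling or regeneration, since even cleaved samples fail.

1. Save the last chip and make the unmasked parent as your positive control. Mutated or cleaved masks may still block binding.
2. Inject a natural ligand or conformation-sensitive antibody over the old surface. Binding would shift suspicion to your binders.
3. Confirm parent binding by ELISA or pull-down, and check that your ectodomain includes its epitope.
4. On the new chip, capture fresh receptor through its tag or biotin at neutral pH. Run single-cycle kinetics without acid regeneration, parent first, from about 2 to 200 nM.
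5. If only the parent binds, complete the digests, remove protease and released mask by size exclusion, and test up to 2 µM.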